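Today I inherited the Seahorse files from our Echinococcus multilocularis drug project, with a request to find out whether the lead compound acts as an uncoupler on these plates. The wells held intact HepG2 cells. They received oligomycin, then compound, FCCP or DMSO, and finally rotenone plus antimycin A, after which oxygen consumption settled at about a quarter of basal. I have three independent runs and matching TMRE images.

I first need to decide whether the final reading can stand for non-mitochondrial consumption. That assumption fails when cells do not respond to the inhibitors, as has been reported for intact germinal layer cells of the parasite. Subtracting an unchanged rate would erase real respiration, and I would have to use each well's fractional rise instead.

These wells, however, contain a human liver cell line, and the inhibitors brought it down to a clear plateau in the expected range. The standard correction applies.

I will subtract each well's final plateau from its earlier readings. Then I will take the corrected rate after the compound, subtract the corrected rate after oligomycin, and express that gain as a percentage of corrected basal respiration. I will compare it with DMSO and FCCP within each run and state the concentration used.

Finally, I will check the TMRE images. If respiration rises and membrane potential falls, I can report evidence of uncoupling in HepG2 cells.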